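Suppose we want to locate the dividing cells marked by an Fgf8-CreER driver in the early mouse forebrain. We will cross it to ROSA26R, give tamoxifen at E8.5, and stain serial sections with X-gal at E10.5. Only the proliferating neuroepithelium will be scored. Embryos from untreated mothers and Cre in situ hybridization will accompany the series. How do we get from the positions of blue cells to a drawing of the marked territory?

A cell turns blue when two things have happened. Cre has removed the stop cassette in that cell or an ancestor, and the cell contains enough β-gal at collection to stain. Blue therefore implies recombination, whereas white can arise from a failure at either step.

That asymmetry matters when someone claims that a region receives no neurons. They should examine Cre timing and efficiency first, as suitable drivers label most adult forebrain neurons. Since neuronal coverage differs between labs, and limited evidence suggests ROSA26R misses some neurons, they should then check against a neuronal reporter such as Tau.

Here, however, the cells being scored are progenitors. ROSA26R is the right reporter for locating them, and Tau does not label them, so a second cross would contribute nothing to the drawing.

What remains is to tie recombination to the intended time and place. The untreated embryos test for leak, and the in situ tests for ectopic Cre. Both are already planned. Go ahead with ROSA26R alone, plot the blue neuroepithelial cells on each section, and join their outlines to draw the marked territory.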